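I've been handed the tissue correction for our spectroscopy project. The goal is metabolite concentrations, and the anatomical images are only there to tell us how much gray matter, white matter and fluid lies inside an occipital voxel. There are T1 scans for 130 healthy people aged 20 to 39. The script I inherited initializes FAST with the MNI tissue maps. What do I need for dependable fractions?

FAST can inherit bias from MNI priors even when they merely provide its starting guess. My fractions could lean toward white matter, and pooling those segmentations into new priors would preserve part of the lean. So I'll start over with no priors, warp the partial volume maps to separate templates for the twenties and thirties, and average by tissue. Then I'll resegment each person with their decade's maps (`-A`, transform via `-a`), adding `-P` so they shape the final labels. The benefit within one spectroscopy voxel is unestablished, so I'll check against hand labels.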